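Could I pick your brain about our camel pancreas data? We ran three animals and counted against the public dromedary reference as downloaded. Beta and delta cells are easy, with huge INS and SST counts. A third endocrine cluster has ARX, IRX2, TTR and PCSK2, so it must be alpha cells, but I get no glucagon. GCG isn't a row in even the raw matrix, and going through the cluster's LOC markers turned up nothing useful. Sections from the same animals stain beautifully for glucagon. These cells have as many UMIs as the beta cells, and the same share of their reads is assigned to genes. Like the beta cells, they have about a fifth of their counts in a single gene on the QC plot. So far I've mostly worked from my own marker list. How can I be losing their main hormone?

You probably aren't losing it. That gene holding a fifth of the counts is very likely glucagon under another name, especially as read assignment is normal. An imperfect annotation can give a gene an unrelated gene's valid symbol, so searching for GCG or through LOC markers would miss it.

- Rank the cluster's genes by raw counts, ignoring your marker list, and take the top ID, however unlikely its name.
- Find it in the GTF and view its reads in IGV. GCG normally lies between DPP4 and FAP, so a merged model could carry a neighbour's name.
- Run BLASTX on the transcript sequence under and just upstream of the peak to confirm proglucagon.

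If it's simply misnamed, relabel the row before any orthologue conversion or pathway analysis, and record the original ID. If two genes are fused, split the model, rebuild the reference and recount. Should the top gene really be something else, locate GCG by TBLASTN with alpaca proglucagon and check the annotation there.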